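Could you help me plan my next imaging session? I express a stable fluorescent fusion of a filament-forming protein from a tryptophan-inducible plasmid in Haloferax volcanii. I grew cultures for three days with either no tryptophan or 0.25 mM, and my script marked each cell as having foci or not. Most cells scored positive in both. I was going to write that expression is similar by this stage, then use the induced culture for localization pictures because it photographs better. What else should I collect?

Collect intensities and a regrowth series before making either choice. The promoter leaks in stationary phase, and a little polymerizing protein is probably enough to make a spot. Your script gives the same score to an uninduced cell with several tiny spots and an induced cell with one focus about ten times brighter. That photogenic focus is probably an aggregate, even at 0.25 mM.

1. Grow new precultures without tryptophan. Confirm that trpA is on the plasmid or chromosome, because the supplement an auxotroph needs would already induce your fusion.
2. Dilute into fresh medium and give the uninduced culture 12 to 18 hours to reach a low baseline. At dilution, start parallel induced cultures at several concentrations between 0 and 0.25 mM. Grow plasmid-free cells too.
3. Fix one set of acquisition settings that covers at least a tenfold intensity range without saturation. Show both conditions on the same display scale, and add a labelled, rescaled uninduced panel so those cells do not look empty. Try a maximum near one tenth of the induced maximum above background, then adjust.
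4. Extend the script to record spot number, size and intensity alongside the share of positive cells, with rings counted separately. This is the change most likely to overturn your conclusion. Also calculate each cell's mean pixel value minus background, and plot it logarithmically beside the plasmid-free control.
5. Image at 0, 6, 12 and 18 hours after dilution. Expect spots caused by leak to be gone by about 12 hours. Under continuous induction, something like half the cells may keep foci at the last time point. If single bright foci linger, lower or shorten induction before taking localization pictures.

These expectations rest on limited evidence, and aggregation has not been confirmed biochemically. Some proteins hardly form foci at all, so measure your own ratio using the same plasmid in both conditions.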